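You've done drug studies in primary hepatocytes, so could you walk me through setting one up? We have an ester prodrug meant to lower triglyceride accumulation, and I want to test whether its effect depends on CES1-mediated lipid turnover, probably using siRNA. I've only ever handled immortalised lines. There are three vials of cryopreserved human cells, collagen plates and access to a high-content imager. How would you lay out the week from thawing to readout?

I haven't done bench work, but I'd pilot knockdown with one vial, reserving two for this schedule:

1. On day 0, thaw plateable cells, spin at about 100 g for 10 minutes in recovery medium, and seed near confluence, since they won't divide. Refeed after 4 to 6 hours.
2. On day 1, transfect 10 to 25 nM CES1 or non-targeting siRNA using RNAiMAX.
3. On day 4, add 200 µM BSA-bound oleate with prodrug or vehicle, refreshing daily.
4. On day 6, fix and image BODIPY 493/503 and Hoechst, measuring droplet area per cell. Check viability and CES1 protein in parallel wells, allowing longer if protein persists.

CES1 may also activate your ester, so include the active drug. If that still works after knockdown while the prodrug fails, suspect activation rather than lipid turnover. This varies between esters, so check uptake and release in both siRNA groups by measuring prodrug and active drug in cells and medium by LC-MS.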